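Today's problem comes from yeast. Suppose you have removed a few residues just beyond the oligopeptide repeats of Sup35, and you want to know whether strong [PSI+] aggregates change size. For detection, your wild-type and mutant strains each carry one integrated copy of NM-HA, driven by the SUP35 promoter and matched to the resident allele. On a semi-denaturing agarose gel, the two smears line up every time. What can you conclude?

You can conclude only that no difference is detectable while NM-HA is present. That fragment joins the aggregates and can erase a mutation's size shift, despite the single copy, native promoter and matching deletion. So first compare strains without it, at matched Sup35 levels, and base your claim on them. If you need a tag, put it on matching full-length Sup35, run those strains beside the untagged pair, and require a difference of the same direction and roughly the same size. Evidence for masking is narrow, so your mutant may truly be unchanged. The untagged pair will tell you.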